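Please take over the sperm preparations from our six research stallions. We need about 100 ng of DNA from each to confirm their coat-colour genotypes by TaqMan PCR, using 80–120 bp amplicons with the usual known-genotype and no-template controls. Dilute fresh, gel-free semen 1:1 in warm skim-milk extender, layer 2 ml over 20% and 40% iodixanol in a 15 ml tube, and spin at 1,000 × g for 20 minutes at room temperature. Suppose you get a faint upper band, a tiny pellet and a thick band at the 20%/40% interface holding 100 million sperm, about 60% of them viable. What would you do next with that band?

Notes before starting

The first question is whether the band is where sperm belong. Twenty percent iodixanol is about 1.11 g/ml and forty percent about 1.21, so most stallion sperm should pass through the first and settle on the second. A thick interface with a tiny pellet fits that. At nearly 3 pg per haploid cell, 100 million sperm contain roughly 270 micrograms of DNA, over two thousand times what I need.

Does 60% viability matter? It might for insemination, but a dead sperm carries the same alleles it had when alive. Even if its DNA is somewhat fragmented, fresh semen will provide abundant intact targets of 80 to 120 bp. Each cell carries only one allele, yet a pool this large represents both sides of a heterozygote, and I see no credible way for coat-colour alleles to sort by density strongly enough to alter a call. Selecting live cells would buy nothing.

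The skim milk could bring in bovine DNA, and pigmentation genes are conserved enough that some primers might recognise it. However, skimmed milk contributes little DNA, most extender stays above the gradient, and any carryover faces hundreds of micrograms of horse template. Stray leukocytes or epithelial cells come from the stallion himself. Neither source should move a genotype cluster, and residual iodixanol will go with an ordinary wash and extraction.

The one property that affects my handling is the chromatin. Sperm DNA is packed with disulfide-linked protamines, so a lysis meant for blood can leave the heads largely intact. The usual sperm protocol deals with this by including a reducing agent.

I'll collect the band, dilute it well in PBS so the cells will pellet, and spin it down. A few million sperm will go into detergent and proteinase K with fresh DTT, then through a standard column and into the TaqMan assays with the planned controls. I'm very confident this will give enough good DNA to genotype all six stallions.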